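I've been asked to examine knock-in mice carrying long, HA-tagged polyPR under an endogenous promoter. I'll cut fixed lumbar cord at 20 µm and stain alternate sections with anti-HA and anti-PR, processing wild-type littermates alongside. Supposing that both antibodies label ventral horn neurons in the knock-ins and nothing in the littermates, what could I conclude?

I'd be leaning on agreement between similar tests, which misleads if one fault can produce both results. In flies, two ways of disabling a dispensable gene can both cause sickness, possibly because unrelated artifacts look alike.

My stains both need sufficient accessible epitope. Long polyPR can escape both in sections while being measurable in denatured lysate, so two blanks wouldn't establish absence.

But the supposed result is positive. Scarce or hidden epitope can remove signal, and cannot create labelling confined to knock-ins. I could conclude that those neurons contain polyPR. I'd measure the signal above littermate background and describe its location in the labelled cells as usual.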